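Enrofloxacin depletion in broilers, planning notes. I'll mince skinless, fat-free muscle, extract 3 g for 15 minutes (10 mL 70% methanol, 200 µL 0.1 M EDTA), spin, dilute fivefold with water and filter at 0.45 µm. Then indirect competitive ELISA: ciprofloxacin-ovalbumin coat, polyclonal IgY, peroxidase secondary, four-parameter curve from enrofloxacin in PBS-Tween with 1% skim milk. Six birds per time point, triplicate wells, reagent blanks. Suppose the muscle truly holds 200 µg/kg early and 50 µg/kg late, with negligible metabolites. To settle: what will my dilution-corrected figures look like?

Let's first see what reaches the plate. Three grams of muscle contributes a little over 2 mL of water, giving roughly 12 mL of extract. After fivefold dilution, we expect about 10 ng/mL early and 2.5 ng/mL late, so we multiply by about 20 to recover µg/kg.

Now suppose our figures came out wrong despite good curves and clean blanks. Neither control ever meets meat, so we would look first at drug left in the pellet. Enrofloxacin binds protein reversibly and chelates metal ions, but methanol denatures the protein and EDTA competes for the metals. With minced tissue and excess solvent, a loss of roughly 10 to 30% is plausible, while losing most of the drug is unlikely. A similar fractional loss at both times would also preserve the depletion slope.

Next we would ask whether the extract alters antibody binding compared with the milk-containing standards. Weaker binding would read as extra drug, especially in the late sample. However, lean, skinless muscle contributes little fat, most protein precipitates and is spun out, and the remainder is diluted to the equivalent of 50 mg of tissue per mL. Methanol falls to about 12%, or about 6% if we add an equal volume of buffered antibody. To flatten the decline from fourfold to twofold, interference would have to mimic about 100 µg/kg of drug. A modest shift is much more likely at this dilution.

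So we should expect figures near 200 and 50 µg/kg, probably a little low from incomplete recovery, with the roughly fourfold fall intact. As rough ranges, we might see 150 to 220 early and 35 to 60 late, provided both extracts lie within the curve's working range. Drug-free muscle, unspiked and spiked at those two levels, will put a number on the remaining bias.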